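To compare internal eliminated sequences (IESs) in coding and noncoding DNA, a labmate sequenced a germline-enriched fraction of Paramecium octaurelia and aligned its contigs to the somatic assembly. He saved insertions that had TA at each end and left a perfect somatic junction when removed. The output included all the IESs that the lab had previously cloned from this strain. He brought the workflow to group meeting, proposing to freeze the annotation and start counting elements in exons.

The saved calls are sound, but freezing them now would be premature. Two IESs with only a few retained bases between them appear as a single insertion. Deleting from the first TA to the last takes out the spacer and one TA that should remain, so his workflow generally drops both. Pairs can lie in exons, and a small cloned set may contain none, so recovering that set does not settle the matter. The review recommends these steps.

1. Rerun the local realignment, trying all equivalent gap placements, and save the failures as well as the passes.
2. Independently list somatic positions with excess read-alignment ends. Leave TA out of the criteria, then check that nearly all sites have it anyway.
3. Compare the lists. For every site supported only by reads, fetch the failed insertion or build a local assembly.
4. Test these sequences and the other failures as two deletions, which is the step that recovers the pairs. Find two close TAs at the somatic junction, and search the germline segment for them with an identical spacer. Try spacers from one base up to the shortest spacing that the aligner reliably resolves.
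5. Record two IESs when both are TA-bounded, both reach the confident minimum of about 26 bp including one TA, and their joint removal restores the somatic sequence exactly. Their lengths must add up to the net insertion. Flag sites with several solutions.
6. Require reads covering the spacer and outer junctions, as AT-rich DNA readily matches by accident. Amplify and sequence some discordant sites from a separate DNA preparation.

The overall shortfall is probably a few percent, although the frequency of pairs is uncertain and the splitting has not been benchmarked. Nested IESs need separate scoring, using excision intermediates or a line that retains the outer element.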